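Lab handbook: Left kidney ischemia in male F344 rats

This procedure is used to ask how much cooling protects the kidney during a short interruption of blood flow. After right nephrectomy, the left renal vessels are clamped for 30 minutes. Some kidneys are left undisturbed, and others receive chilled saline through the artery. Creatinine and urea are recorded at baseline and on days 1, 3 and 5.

These readings arise from ischemia plus any damage done by the flush.

1. Do not count cold saline as protection. It can cause worse, longer-lasting injury than warm clamping, which is mild at 30 minutes.
2. Flush with histidine-tryptophan-ketoglutarate (HTK) preservation solution at 4 °C. It injures less and works best at that temperature, whereas saline is similarly harmful at 4 and 15 °C.
3. Check the pattern here, because other laboratories report mixed results. Run both fluids at both temperatures beside sham, clamp-only and vessel-repair-only groups, matching ischemia times.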